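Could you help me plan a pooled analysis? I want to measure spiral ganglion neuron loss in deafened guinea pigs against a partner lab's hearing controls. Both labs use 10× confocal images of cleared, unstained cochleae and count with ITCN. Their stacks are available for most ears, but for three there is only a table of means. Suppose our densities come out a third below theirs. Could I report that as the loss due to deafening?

Not yet, because the download alone can create a gap that large. On such images, the ImageJ-website ITCN gives about 1.6 times the manual count on average. The UC Santa Barbara ITCN at threshold 0.1 averages close to it.

Start by having each lab establish which version produced its numbers, and at what threshold. The Santa Barbara one has a threshold field, and the other shows none.

Leave any Santa Barbara counts made at 0.1 alone. Rerun all other available stacks with that version and value, and give both in your paper.

If the three ears without images have inflated counts from the version lacking the field, the first thing to try is multiplying each whole-cochlea mean by about 0.63. That roughly estimates the result at 0.1, but its transfer to your data isn't established, so check it against the ears you can recount. Don't apply it to separate turns, where the factor ranges from about 0.5 to 0.7.

Base your estimate of neuron loss on the ears actually counted at 0.1.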